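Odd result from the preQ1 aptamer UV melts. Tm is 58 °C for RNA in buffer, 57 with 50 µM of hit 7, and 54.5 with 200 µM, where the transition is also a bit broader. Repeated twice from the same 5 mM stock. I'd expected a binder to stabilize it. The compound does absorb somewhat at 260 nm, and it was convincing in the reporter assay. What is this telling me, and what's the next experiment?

My best bet is solvent. Assuming the stock is in DMSO, you added 1% and 4%, and your drop of roughly 0.9 °C per percent is about what DMSO alone could cause.

Melt the RNA in 1% and 4% DMSO, with and without hit 7, and include 10 µM preQ1 as a stabilizing control. Subtract compound-only temperature scans and keep total absorbance below about 1.5, since the compound's absorbance could explain the broadening.

If hit 7 still destabilizes against matched vehicle, suspect binding to unfolded RNA or aggregation. No shift wouldn't exclude binding, because weak ligands often barely move Tm. In either case, try ITC or ligand-observed NMR with preQ1 competition, and check that the reporter effect disappears with a binding-defective riboswitch mutant.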